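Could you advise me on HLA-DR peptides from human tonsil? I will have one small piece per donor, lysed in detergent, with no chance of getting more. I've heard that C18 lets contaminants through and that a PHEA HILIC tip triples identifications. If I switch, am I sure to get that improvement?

No. The roughly threefold gain applies to heavily contaminated class I preparations from cell lines, where C18 carries over detergents and polymers that suppress peptide signal and PHEA removes them. For tissue and class II, it is a reasonable starting point with an unmeasured benefit.

Load PHEA in 90% acetonitrile with 20 mM ammonium formate, pH 3. Wash with that solvent and elute with 50% acetonitrile containing 0.2% acetic acid. Inject a portion, expecting little contamination. If detergent peaks or 44 Da ladders overlap your peptides, put the remainder through a fresh tip.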